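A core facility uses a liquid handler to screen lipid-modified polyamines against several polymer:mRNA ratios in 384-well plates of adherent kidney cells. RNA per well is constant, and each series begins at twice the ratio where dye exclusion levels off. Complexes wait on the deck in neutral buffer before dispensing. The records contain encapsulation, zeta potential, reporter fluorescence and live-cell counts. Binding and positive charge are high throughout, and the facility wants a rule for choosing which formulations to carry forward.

Each series starts close to its binding threshold, yet none has a recorded diameter. Dye exclusion reports whether RNA is covered, and zeta potential reflects motion in an electric field. Neither shows whether complexes have stuck together. With hydrophobic polycations, dispersal can require more polymer than binding, so aggregates can persist at twice the threshold and above +40 mV.

Consider what follows in a well. A sphere of diameter d and excess density Δρ has a net weight of πd³Δρg/6, where g is gravitational acceleration. At speed v in medium of viscosity η, its drag is 3πηdv. Equating these gives v = Δρgd²/(18η). At equal density, a fivefold increase in diameter thus means 25 times faster settling.

Equal RNA per well then need not mean equal RNA per cell. An aggregated preparation can deposit more RNA and polymer on the monolayer, making the lowest ratio both the brightest and the most damaging. Ranking by fluorescence or by polymer economy would favor it. The procedure follows from this.

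1. Size every ratio after the real deck delay, ideally in medium too, covering about two, four and eight times the binding threshold. Treat micron-sized material as potentially toxic.
2. Separate size from composition by remaking aggregated mixtures near pH 5.4, which increases amine protonation. Keep polymer and RNA fixed, and run buffer-only and polymer-only wells. If diameter drops and survival improves, aggregation is implicated.
3. Image labeled RNA at roughly 4, 8 and 24 hours. Settling predicts large puncta and early uptake.
4. Rank dispersed, tolerated formulations by the intended function. Try extra polymer before adopting acidic mixing, which can reduce activity.

The supporting evidence is narrow, settling is inferred, and pH may alter more than size, so check each polymer separately. Free polymer may still dominate toxicity at high ratios, and gains from settling may not transfer to suspension cultures or animals.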